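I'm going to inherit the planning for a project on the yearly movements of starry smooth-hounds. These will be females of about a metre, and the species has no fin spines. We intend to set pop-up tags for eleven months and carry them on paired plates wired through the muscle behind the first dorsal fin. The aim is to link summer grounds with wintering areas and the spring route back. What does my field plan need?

I need to know whether this mount lasts until spring. Muscle-only wires can work out, as they do in spurdog at roughly six to seven months, which is reason to check in smooth-hounds. Large female spurdog can keep tags for a year with the front wire through the cartilage at the dorsal spine's base, but my sharks have no spine.

I'll pilot our mount on metre-long females and retrieve early tags. If they surface with plates and wire intact, I'll review the wire path and set release before those losses began. If they hold, I'll keep eleven months.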